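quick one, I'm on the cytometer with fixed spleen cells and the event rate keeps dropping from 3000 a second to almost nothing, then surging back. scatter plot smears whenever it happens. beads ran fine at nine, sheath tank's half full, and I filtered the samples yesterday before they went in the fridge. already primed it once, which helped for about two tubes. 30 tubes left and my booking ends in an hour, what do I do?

It's most likely a partial clog from clumps that formed overnight. Take the tube off, run cleaning solution or 10% bleach on high for five minutes, then water for three.

Meanwhile, refilter the samples through 35 to 40 µm mesh, diluting any thick ones with buffer containing 2 mM EDTA. Vortex each just before loading and run at medium speed, watching scatter against time.

If it still surges, try beads. Unsteady beads suggest a remaining clog or an air problem, so check for a cracked tube, poor seal, loose sheath cap or bubbles in the sheath filter, then call the facility staff.

You'll have about 90 seconds per tube, so run controls and key samples first. The rest, being fixed, should keep until tomorrow in buffer, cold and dark.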